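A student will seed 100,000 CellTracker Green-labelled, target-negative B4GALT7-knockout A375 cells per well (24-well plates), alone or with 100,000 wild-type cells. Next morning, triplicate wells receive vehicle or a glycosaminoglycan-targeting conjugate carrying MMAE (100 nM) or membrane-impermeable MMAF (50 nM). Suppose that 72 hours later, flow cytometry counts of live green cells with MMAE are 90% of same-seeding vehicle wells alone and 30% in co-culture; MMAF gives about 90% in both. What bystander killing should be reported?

The obvious reading is that MMAE released by wild-type cells kills their target-negative neighbours, since knockout counts fall from 90% of vehicle alone to 30% in co-culture.

Could the wild-type cells simply be crowding out the green cells? Shared wells start with twice as many cells, so competition may well lower absolute knockout numbers. However, each treated co-culture is compared with a vehicle co-culture that has the same competitors. To mimic killing, competition would have to become stronger with the drug, whereas killing wild-type cells should relieve it. The MMAF co-cultures, seeded identically, also remain at about 90%, as expected for a payload that cannot readily cross into neighbouring cells.

The bystander reading holds. Report that the MMAE conjugate reduced live knockout cells by 70% relative to vehicle in co-culture, against 10% when they were grown alone. That is a bystander effect of 60 percentage points, or about a two-thirds loss after allowing for the direct effect (1 − 30/90), with none detectable for MMAF.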